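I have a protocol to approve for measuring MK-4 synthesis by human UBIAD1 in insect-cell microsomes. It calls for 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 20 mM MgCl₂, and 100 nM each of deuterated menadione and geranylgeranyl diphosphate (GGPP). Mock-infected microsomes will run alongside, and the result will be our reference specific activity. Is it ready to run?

Anyone would ask whether the host cells make some product themselves, and the mock-infected tubes will answer that.

Going through the ingredients, I ask which were chosen for this reaction and which are there because similar enzymes need them. The second sort rarely gets tested. Yet a requirement shared across a family needn't hold for every member with every substrate, and if the supplement inhibits, nothing gives it away when all the tubes contain the same amount.

The magnesium is that sort of ingredient. I could get a respectable peak and a clean blank, and still enter too low a reference activity in our records.

I couldn't have deduced the direction, but it is known for these microsomes at about 100 nM donor. Added Mg²⁺ helps geranyl and farnesyl diphosphate all the way to 30 mM and has the opposite effect with GGPP, where leaving it out gives the most MK-4. Reports do conflict: purified, desalted enzyme at much higher GGPP is stimulated by magnesium and prefers pH 7.0, for reasons nobody has tested.

So I won't approve it yet. I'll remove MgCl₂ from the base buffer, confirm the pH optimum, and add the salt back at 0, 0.1, 1, 10 and 30 mM. The fractional loss is 1 − (rate with added Mg²⁺ / rate without), and I particularly need my own figures at 1 mM and below. Magnesium returns to the protocol only if it improves the rate, and any other donor will get a separate decision.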